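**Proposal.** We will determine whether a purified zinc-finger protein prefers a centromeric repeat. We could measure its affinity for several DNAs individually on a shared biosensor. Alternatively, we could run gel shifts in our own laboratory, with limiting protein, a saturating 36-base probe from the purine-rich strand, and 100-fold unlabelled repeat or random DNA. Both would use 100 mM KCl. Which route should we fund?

**Review.** The second route makes two binders share something scarce and watches only one. Under those conditions, the watched binder can look poor simply because the other takes up the supply. Enzymes anchored together on yeast fat droplets can make less product than the best one anchored alone, probably because surface runs short.

Here the protein runs short. Random DNA with tenfold weaker affinity would remove about nine-tenths of the shift, so both competitor lanes could look empty and the applicants would wrongly report nonspecific binding.

I recommend the biosensor. Strong selectivity can survive that gel result, and the purine-rich strand may not even be the favoured target. The applicants should measure each strand, the duplex and composition-matched scrambles separately, at equal, low surface density. They should begin with 50 to 800 nM protein, adjust the range to bracket each dissociation constant, and report preference as a ratio of apparent constants.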